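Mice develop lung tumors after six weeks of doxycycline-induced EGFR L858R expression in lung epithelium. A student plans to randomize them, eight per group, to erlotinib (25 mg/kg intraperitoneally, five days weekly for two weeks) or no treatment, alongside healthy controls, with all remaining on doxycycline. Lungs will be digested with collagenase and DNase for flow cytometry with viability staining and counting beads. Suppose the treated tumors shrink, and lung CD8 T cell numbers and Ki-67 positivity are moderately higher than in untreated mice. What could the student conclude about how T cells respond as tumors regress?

Let's start with what the cytometer sees. Beads give us the number of live CD8 cells released from the lung, and Ki-67 marks those that are cycling or recently were. Neither tells us where a cell sat or what it recognizes.

Now suppose the T cells did nothing at all. Shrinking tumors would still raise CD8 cells per gram or as a share of live cells, easily by a moderate amount. We avoid that by using the bead counts per whole lung. Mere loss of tumor mass also wouldn't raise the Ki-67-positive fraction within the CD8 gate. Stray proliferating tumor cells could contaminate that gate, but they would mostly inflate the untreated group, working against our result.

What about blood? Lung digests contain many intravascular T cells, and regression could reopen compressed capillaries and add more. That could account for some of the count. However, circulating CD8 cells are mostly resting, so simply adding them should dilute Ki-67 positivity or leave it similar. To get both increases, we would need more cycling cells in the blood too, which would itself be a T cell response, although a systemic one.

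Finally, only the treated mice receive injections. Handling or vehicle irritation could contribute, but it is a less likely source of extra cycling CD8 cells in the lung than extensive tumor death in that same organ. Vehicle injections would settle this cheaply.

Provided the counts are per lung, the student can conclude that erlotinib-induced regression is accompanied by a modestly larger, more proliferative lung CD8 population, consistent with a T cell response. That does not show that the cells are tumor-specific, divided locally or helped shrink the tumors. Intravenous CD45 labeling and sections would locate them, and CD8 depletion would test whether they contribute to regression.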